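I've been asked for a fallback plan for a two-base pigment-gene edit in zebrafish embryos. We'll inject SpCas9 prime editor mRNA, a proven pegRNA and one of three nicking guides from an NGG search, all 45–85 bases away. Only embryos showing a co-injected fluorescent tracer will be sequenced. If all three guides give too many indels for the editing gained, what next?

People will blame missed injections, but the tracer screens those out. I'm more struck that all our options passed one rigid admission test, since such tests remove feeble but real activity along with none at all. An HIV antibody that plateaus below a required 50% inhibition gets recorded as inactive in just that way.

Our admission test is NGG, and it has left only guides that also nick unedited DNA. Trying more of those could persuade me, wrongly, that this locus always gives indels.

A weak NAG PAM can support an edit-specific nick, which comes mostly after editing. The evidence is scant and mammalian, so in fish it's only a suspicion. I'll search the edited sequence, opposite the pegRNA protospacer, for NGG and NAG targets overlapping the edit, however close the nicks. Then I'll sequence replicate clutches beside uninjected and pegRNA-only embryos. A useful guide should raise precise editing while keeping indels low. Failing that, I'll drop the second nick.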